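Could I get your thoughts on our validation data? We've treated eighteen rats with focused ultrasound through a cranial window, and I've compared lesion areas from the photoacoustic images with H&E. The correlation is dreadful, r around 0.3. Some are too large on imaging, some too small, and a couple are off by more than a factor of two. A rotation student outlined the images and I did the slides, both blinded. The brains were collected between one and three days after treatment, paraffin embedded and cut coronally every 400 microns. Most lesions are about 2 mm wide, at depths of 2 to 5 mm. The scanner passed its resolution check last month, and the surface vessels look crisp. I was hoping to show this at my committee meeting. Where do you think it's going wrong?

My best bet is that you're comparing different planes through each lesion. Errors in both directions fit that, and a 2 mm sphere cut 0.7 mm off centre shows only half its maximum area. Your 400 micron spacing is adequate for finding the largest section, but the image slice must match its position and angle. A top view projection won't match a coronal section.

Next is collection time. Oedema and delayed cell death change lesions over one to three days, so the slides capture different stages. Paraffin processing also shrinks tissue, often by 10 to 20% in length, although that mostly adds bias.

Third, the image boundaries may be unreliable. Crisp surface vessels say little about performance at 5 mm, where there is less light, and the contrast may follow haemorrhage more than necrosis. Ask whether the student outlined the brightest region, since near 780 nm a coagulating core in brain can brighten less than its surroundings, probably because scattering keeps light out. Your lesions are also similar in size, which can give a low r even with modest errors.

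I'd first have both of you outline both sets, still blinded. If you disagree substantially, write down boundary rules and repeat. Then reslice the volumes coronally, align them using the midline, window edges and cortical surface, and compare the largest area from each method in all eighteen rats. Fix those rules before seeing the result. Plot the remaining imaging to histology ratio against collection day and depth. A trend with day suggests lesion evolution, while growing error with depth suggests imaging. Check the worst outliers for bleeding, folds and tears.

If you recorded during sonication, also average traces in thin shells around the focus, and take the outermost one whose rise reverses before switch off as a rough boundary. That downturn isn't seen in every setup, so check for it in a few clear lesions first.

If you only have single image planes, matching may be unrecoverable. In that case, run a small cohort with a wider range of doses, one survival time, imaging just before perfusion and two dye tracks as landmarks.

For the committee, show a Bland-Altman plot, a few overlays including a poor one, and both the original and revised analyses. With eighteen rats, your r has a 95% interval of roughly -0.2 to 0.7, so the validation is still inconclusive.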